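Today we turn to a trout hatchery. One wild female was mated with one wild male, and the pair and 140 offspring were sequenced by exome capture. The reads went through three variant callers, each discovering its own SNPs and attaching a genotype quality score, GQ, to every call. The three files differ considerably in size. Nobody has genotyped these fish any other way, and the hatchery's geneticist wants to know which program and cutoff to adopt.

You might suggest comparing the segregating markers found in all three files. But imagine a program that too readily takes a misread base for a second allele. Most positions do not vary in this family, so most of its mistakes land there, each creating an apparent rare SNP. Your comparison would throw that evidence away. A high GQ cutoff will not rescue you either, because a program can be confidently wrong.

So let inheritance audit each whole file. Drop unrelated and poorly sequenced fish, repeats, and sites fixed for the alternative allele. Apply a GQ cutoff and keep sites called in about 80% of fish or more. At each site, divide heterozygotes by called fish to get Ho, and divide minor allele copies by twice the called fish to get MAF. We classify with these because the parents' own calls can fail.

If Ho is under 0.2, the cross is AA×AA, and every call with the minor allele is an error. Watch this count most closely. If Ho is from 0.2 to 0.8 and MAF is at most 0.37, the cross is AA×Aa, so count minor-allele homozygotes and inconsistent parents. In that same Ho range with higher MAF, it is Aa×Aa, so count homozygous parents. Above 0.8, it is AA×aa, so count homozygous offspring and heterozygous parents. Notice that a program fond of heterozygotes will shine in that last class.

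Now sweep the cutoff, since GQ scales differ. Your yield is the number of calls in the two middle classes. Plot monomorphic errors against yield, make another plot for middle-class errors, and plot AA×aa errors against that class's calls. Choose at matched yield.

For a map, retain sites with consistent parents and Ho near 0.4–0.6. Finally, confirm Ho clusters near 0, 0.5 and 1, mappable MAF peaks near 0.25 and 0.5, and linkage groups that correspond to chromosomes.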